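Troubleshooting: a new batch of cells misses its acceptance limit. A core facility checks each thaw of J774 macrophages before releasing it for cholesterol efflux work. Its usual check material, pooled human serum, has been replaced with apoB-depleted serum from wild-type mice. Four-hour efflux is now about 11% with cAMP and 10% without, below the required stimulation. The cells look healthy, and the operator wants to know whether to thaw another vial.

Keep the cells for now, and test their induction with lipid-free apoA-I. A rise of about 1 percentage point is what you should expect with mouse serum, where ABCA1 supplies roughly 0-2 points of a 10-12% total. The remainder travels by other routes. A limit established with human serum can demand several times that response and reject good cells.

Prepare labelled wells with and without 0.3 mM cpt-cAMP for 16-18 hours. Expose both sets to apoA-I, the mouse pool or serum-free medium for four hours, with at least three wells apiece. Work out 100 × medium counts / (medium + cell counts), and deduct the corresponding serum-free value.

If efflux to apoA-I climbs severalfold with cAMP, induction is sound, even when the mouse pool shows no visible increase. If it does not, investigate the cAMP reagent, the apoA-I and the cells.

Base future induction checks on apoA-I. The mouse range has not been widely confirmed, so log your pool's treated-minus-untreated difference across runs to establish a local one.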